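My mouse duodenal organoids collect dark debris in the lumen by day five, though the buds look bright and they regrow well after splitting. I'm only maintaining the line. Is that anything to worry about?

No, that's normal. The epithelium sheds old cells into the lumen just as it does in the gut, but in a closed organoid they have nowhere to go and build up as a dark core. Bright buds and good regrowth tell you the line is healthy.

Keep splitting every five to seven days at around 1:3 to 1:4, with fresh medium every two to three days. The darkening is a handy cue to passage before the organoids burst. If you'd like cleaner domes, break them up well, spin at about 150 to 200 g for three minutes and discard the supernatant, which carries off much of the debris.

I'd only look into it if the buds themselves darken or regrowth slows, in which case split a day earlier, plate more thinly and make fresh medium.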